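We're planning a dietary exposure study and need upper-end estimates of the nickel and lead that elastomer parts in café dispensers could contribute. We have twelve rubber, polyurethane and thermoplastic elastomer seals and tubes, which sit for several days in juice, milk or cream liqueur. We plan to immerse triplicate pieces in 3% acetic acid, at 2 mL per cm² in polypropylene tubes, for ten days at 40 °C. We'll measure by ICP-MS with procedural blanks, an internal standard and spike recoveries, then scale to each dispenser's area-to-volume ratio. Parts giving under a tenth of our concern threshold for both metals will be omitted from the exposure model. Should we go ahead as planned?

I need this test to overestimate migration, because a low result removes a part for good. Ten days at 40 °C exceeds several days of café contact, and immersion exposes cut edges, so both err on the high side. Once dissolved, nickel and lead should stay in acid in polypropylene. Blanks cover contamination, the internal standard and spikes cover matrix effects, and area-to-volume scaling is reasonable for such dilute extracts.

None of those controls tells me whether the metal leaves the polymer in the first place. Acetic acid is a good stand-in for juice and attacks accessible oxides and salts, but it penetrates hydrophobic elastomers poorly. Milk brings fat, and cream liqueur brings both fat and ethanol, which can swell these materials and extract their oils and additives.

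That matters if the metals are in fat-soluble forms, and they can be. Nickel dibutyldithiocarbamate is a rubber antiozonant, and lead carboxylates have served as polyurethane catalysts and polymer stabilizers. Such compounds could remain largely inside a piece soaked in aqueous acid yet pass into cream liqueur. I don't know whether these twelve parts contain them, but nothing stated excludes it.

Does the tenfold margin rescue the screen? It would absorb modest differences in rate, but partitioning of a lipophilic additive into water and into fat can differ by orders of magnitude, and extra time cannot overcome an unfavorable equilibrium. I could get tight triplicates and excellent recoveries while discarding the largest contributor.

I wouldn't go ahead with acid alone, because it carries a real risk of underestimating exposure from the dairy drinks. I'd keep it for juice and also expose the parts that contact milk or liqueur to those drinks, under conservative service conditions, digesting the whole liquid for ICP-MS alongside unexposed drink blanks. I'd omit a part only if it fell below the cutoff in every relevant medium.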